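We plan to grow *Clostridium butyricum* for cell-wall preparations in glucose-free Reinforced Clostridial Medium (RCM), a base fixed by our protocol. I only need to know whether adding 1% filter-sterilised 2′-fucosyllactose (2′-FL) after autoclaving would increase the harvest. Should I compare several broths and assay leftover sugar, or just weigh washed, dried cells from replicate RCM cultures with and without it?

Best answer: Heat damage to the sugar would be the common worry, but yours never enters the autoclave. Your simpler option does resemble a risky design, in which a substrate is judged by growth in a single background. An ability can stay hidden there. For unknown reasons, *C. perfringens* can show no benefit from 2′-FL in RCM although it consumes it in yeast-Casitone medium, so an RCM result can wrongly brand it a non-user.

That mistake requires carrying the conclusion beyond the broth tested, and your base is fixed. Your organism might well respond differently elsewhere, but that wouldn't add a milligram to your harvest.

Take the second option. Inoculate replicate bottles from one starter, with and without 2′-FL, harvest at your normal time and compare dry weights. If the difference falls within replicate variation, leave the sugar out and note "no yield gain in RCM".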